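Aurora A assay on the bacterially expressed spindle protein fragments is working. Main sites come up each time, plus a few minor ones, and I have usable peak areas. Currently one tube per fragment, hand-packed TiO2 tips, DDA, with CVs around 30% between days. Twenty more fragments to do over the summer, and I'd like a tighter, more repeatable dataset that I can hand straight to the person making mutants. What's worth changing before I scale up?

The most valuable change is adding no-kinase controls for every fragment. Enrichment can pick up trace phosphorylation on bacterially expressed protein, so some minor sites may not be Aurora A's, and tighter CVs won't reveal that. Not every lab sees this background, so use the controls to check your own preps.

1. Run three independent reactions per fragment, with three matched ATP-containing controls taken through the same digestion, enrichment and MS. Background sites come and go between runs, so one control can miss them. Use one aliquoted kinase batch and a fixed time, such as 20 minutes at 30 °C, checking that product is still rising.
2. Replace hand-packed tips, a likely source of scatter, with commercial Fe-NTA tips or magnetic beads in plate format. If you keep TiO2, fix the bead-to-peptide ratio.
3. Spike in phosphopeptide standards before enrichment for normalisation, and include one reference fragment in every batch.
4. Keep DDA for discovery, but extract the same peaks across all runs in Skyline. Use PRM if weak sites or positional isomers remain troublesome.
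5. Inject controls before reactions, with blanks between fragments, and run some unenriched digest to check coverage and rough occupancy.

Pilot this on two fragments over three days, aiming for CVs below about 20%.

For the handover, list each site in full-length numbering with its localisation confidence, fold change over control, replicate counts with and without kinase, and motif fit. Recommend mutants only for sites that rise reproducibly above the controls, and flag ambiguous neighbouring residues to be mutated together.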